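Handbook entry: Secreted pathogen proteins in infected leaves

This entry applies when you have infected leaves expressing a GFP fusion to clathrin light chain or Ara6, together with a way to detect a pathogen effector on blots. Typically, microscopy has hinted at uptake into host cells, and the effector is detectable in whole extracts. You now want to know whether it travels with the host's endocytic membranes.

The customary scheme discards a 30,000 × g pellet and collects vesicles at 100,000 × g, which can throw away most of the effector that would co-purify. The likely cause is gradual uncoating in plants, which leaves clathrin on larger compartments.

1. Grind tissue in detergent-free buffer and clear the debris, so that membranes stay intact.
2. Spin at 30,000 × g and keep this pellet as the primary sample, because it is richer in large vesicles.
3. Spin the supernatant at 100,000 × g for a comparison sample. The preference comes from one host and pathogen pair, so it needs checking in yours.
4. Resuspend both without detergent and immunopurify separately on anti-GFP beads. Bait and effector can share a crude pellet without sharing a compartment.
5. Load eluates from equal tissue, and select the fraction by effector yield and effector divided by captured bait. Endosomal markers appear in both and cannot guide you.
6. Verify that eluates lack unrelated organelle markers and a secreted protein that remains extracellular, since these reveal carryover.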